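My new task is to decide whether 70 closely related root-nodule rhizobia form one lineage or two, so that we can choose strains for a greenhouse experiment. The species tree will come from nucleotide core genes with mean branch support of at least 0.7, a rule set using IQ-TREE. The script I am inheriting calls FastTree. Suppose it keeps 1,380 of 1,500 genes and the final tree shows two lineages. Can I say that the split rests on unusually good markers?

I can't say so from that count. Keeping 92% means the filter has done little, and the cutoff belongs to another program. In Stenotrophomonas and its relatives, FastTree's supports can run far enough above IQ-TREE's SH-aLRT to nearly disable such a filter. The same could be happening in my rhizobia, so the pass rate alone can't vouch for the markers.

I'll rebuild the gene trees in IQ-TREE using ModelFinder, `-fast` and SH-aLRT. For each, I'll average the internal supports, divide by 100 and require at least 0.7. The fraction retained goes in my report beside the program and cutoff.

If the rerun is too expensive, I can score 30–50 genes both ways and compare rankings and pass decisions. Only agreement on those decisions would justify leaving the script as it is.

The two lineages may well be real, and a smaller gene set won't automatically give a truer tree. I'll hold off choosing strains until I have checked the split using genes that meet the rule we intended.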